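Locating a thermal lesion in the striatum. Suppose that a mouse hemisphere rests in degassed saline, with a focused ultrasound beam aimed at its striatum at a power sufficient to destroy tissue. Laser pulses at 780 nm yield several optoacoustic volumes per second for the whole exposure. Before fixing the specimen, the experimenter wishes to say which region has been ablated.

The useful evidence is the shape of each trace. Signal at the focus increases, then reverses before the beam stops. Bordering tissue may gain more, which makes brightness a misleading guide. Divide the region into concentric shells, fit a heating curve to each during exposure, and take the outermost interrupted rise as the boundary. This approximation often underestimates the damage.

Laboratories differ in what they observe, so verify histologically that reversals accompany lesions and are absent after harmless warming. Use the shell boundary where that check succeeds, and rely on sections where it fails.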